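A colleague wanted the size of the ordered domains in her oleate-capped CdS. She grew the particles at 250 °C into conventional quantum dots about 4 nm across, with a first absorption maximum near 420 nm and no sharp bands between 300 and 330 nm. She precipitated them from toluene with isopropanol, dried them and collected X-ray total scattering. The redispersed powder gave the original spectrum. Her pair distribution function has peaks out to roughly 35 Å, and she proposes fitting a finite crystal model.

Her preparation is sound, and she should go ahead with the fit. Correlations at this distance would be worrying in a sample meant to contain magic-size clusters, whose sharp peaks should end by 10–20 Å. Oleate-capped clusters can partly become quantum dots during washing, which is why phenylacetate is preferred for their powders. They also need temperature control to preserve the chosen isomer.

Her particles, however, were already 4 nm dots before the workup, with no cluster bands in their spectrum. Order extending to 35 Å is reasonable for that size, and there is no cluster isomer to preserve. She has no reason to change ligands.

She should subtract the container background, determine instrumental damping from a crystalline standard, and fit zinc blende and wurtzite models with a spherical size envelope. The fitted diameter describes the ordered domain and may be somewhat smaller than the whole particle. Experience with purification varies among labs, so comparing spectra before and after washing remains worthwhile for each batch. This one has passed that check.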